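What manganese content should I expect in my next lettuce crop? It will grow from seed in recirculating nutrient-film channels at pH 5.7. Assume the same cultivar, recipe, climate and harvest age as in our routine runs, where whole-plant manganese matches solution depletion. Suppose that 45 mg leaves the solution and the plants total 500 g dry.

Best answer: You would be turning a disappearance into an amount in one destination. That exaggerates whenever something else takes a cut. With hydroponic manganese, the share that leaves solution but never shows up in shoots or roots runs from nothing to more than half, even with chelate and steady pH. In an unfamiliar system, depletion would be just a ceiling until you weighed and analysed the plants.

But the error needs somewhere else for appreciable manganese to go, and under your conditions the plants already account for the loss. So divide as usual: 45 mg by 0.5 kg. Expect about 90 mg/kg dry mass, averaged over the whole plant.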